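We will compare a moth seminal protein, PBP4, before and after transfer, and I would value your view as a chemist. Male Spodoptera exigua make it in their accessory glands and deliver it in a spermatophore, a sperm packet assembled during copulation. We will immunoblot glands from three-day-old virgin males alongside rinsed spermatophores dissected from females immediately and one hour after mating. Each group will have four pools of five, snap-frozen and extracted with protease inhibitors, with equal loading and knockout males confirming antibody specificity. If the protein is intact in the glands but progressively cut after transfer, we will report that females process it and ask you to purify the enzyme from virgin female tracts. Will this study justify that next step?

Progressive cutting after mating would establish when and where PBP4 is processed, leaving open which animal supplies the enzyme. The spermatophore is a container, but it is also a reaction vessel in which secretions from several parts of the male tract meet for the first time. In Lepidoptera these include proteases from the ejaculatory duct that activate sperm and digest seminal proteins. PBP4 could therefore remain intact in the accessory gland simply because it is stored apart from a male enzyme or its activator. Mixing during copulation would start the reaction, giving some product immediately and more an hour later, with no female contribution.

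Rinsing does not separate these possibilities. It removes female material from the outside while retaining everything the male packed inside. Indeed, a female enzyme would have to enter during assembly or cross the wall, whereas a male enzyme would already be beside its substrate.

Extraction could also bring proteases and PBP4 together, but snap-freezing and inhibitors limit that, and an increase with time in identically handled spermatophores would argue against a handling artefact. Equal loading could distort band intensities as the packet's composition changes, although it cannot create smaller fragments. Antibody cross-reaction is adequately covered by the knockout males, which nevertheless say nothing about the source of the protease.

The study would not yet justify purification from virgin females, because there is a substantial risk that the enzyme is male. First incubate accessory gland secretion for an hour, without inhibitors and near spermatophore pH, alone, with secretions from the rest of the male tract, and with virgin female tract extract, then blot these beside the natural fragments. If the male mixture reproduces the pattern, male tissue is the better starting material. If only the female extract does, purification is justified and that incubation becomes its assay. Until then, the defensible wording is that PBP4 is cleaved after transfer.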